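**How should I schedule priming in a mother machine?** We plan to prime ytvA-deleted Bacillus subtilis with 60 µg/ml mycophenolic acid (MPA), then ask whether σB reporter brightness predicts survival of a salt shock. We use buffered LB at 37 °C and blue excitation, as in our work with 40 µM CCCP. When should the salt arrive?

**Best answer:** Blue light can activate σB through YtvA, but you have deleted that sensor.

What concerns me is a single scoring time for a new treatment in a familiar routine. Until it gets going, a slow response looks like no response. Impatiens buds seem to resist gene transfer after the customary two or three days with Agrobacterium, yet take up genes after six, for unknown reasons.

If your CCCP habits set the clock, you will shock barely induced cells and may decide that σB predicts nothing.

CCCP gives half-maximal signal in about 20 minutes, then fades. MPA needs about 190 minutes and stays high, probably because it acts indirectly. Image an MPA-only pilot every 10 minutes for at least 10 hours, and find when induction stays above 90%. Without a pilot, estimate 6–8 hours after MPA reaches the cells. Deliver salt on that plateau, scoring the preceding four to six frames minus baseline.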